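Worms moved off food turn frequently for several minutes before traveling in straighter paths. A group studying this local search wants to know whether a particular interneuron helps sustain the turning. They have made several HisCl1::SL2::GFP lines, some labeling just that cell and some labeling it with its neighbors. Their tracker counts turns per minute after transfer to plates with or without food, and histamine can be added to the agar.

The usual choice would be the line that labels only the candidate, but normal searching in that line cannot distinguish an irrelevant cell from one with backup.

To see why, let the candidate supply drive c and its neighbors supply drive n. Suppose the search response saturates, so that R = min(1, c + n). If each source can reach the ceiling alone, removing c changes nothing. Removing both gives R = 0, and putting c back then restores the response. The informative comparison is thus between broad silencing and the same silencing with the candidate spared.

1. Score GFP in every labeled neuron across animals of each line. Keep lines that reliably include the candidate along with other cells.
2. Measure turning with and without food, crossed with and without 10 mM histamine. Test the food-by-histamine interaction by two-way ANOVA. Look for a broad line that searches normally without the drug and loses the response with it, while still crawling well.
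3. Put c back, which is the essential step. Choose a second promoter whose pattern overlaps that line in the candidate, and inject equal concentrations of plasmids expressing sense and antisense HisCl1 RNA from it.
4. Repeat the assay with and without these plasmids. Renewed searching on histamine implicates the spared cell.
5. Direct the same kind of knockdown against GFP, since double-stranded RNA can travel. Only the intended cell should lose fluorescence. Treat dim cells as unverified.
6. Compare the narrow lines, singly and combined, discarding combinations that misbehave without histamine. Rescue alongside normal narrow lines suggests redundancy, though weaker silencing remains possible. If independent narrow lines already disrupt searching, subtraction is less necessary.
7. Cross-check with chronic silencing by unc-103(gf), which cannot reveal when activity matters.

This reasoning comes from AIA in aversive odor learning and may not hold for searching. Step 4 tests it directly.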